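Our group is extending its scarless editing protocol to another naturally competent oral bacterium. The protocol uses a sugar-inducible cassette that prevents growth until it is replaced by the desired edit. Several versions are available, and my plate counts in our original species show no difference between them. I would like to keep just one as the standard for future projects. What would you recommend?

Keep them all until you have tested the new host, where any could fail entirely. Versions that tie in one species can separate a thousandfold through one repressor substitution. Xylose-inducible fst-sm, for instance, works in Streptococcus gordonii with XylR(A7T) and is nearly useless with XylR(A7S), though both suit S. mutans. Few strains have been examined, so check yours.

Establish each allele by sequencing, insert each at your intended locus, and count colonies from several clones with and without inducer. Choose one that reduces CFU/mL at least a thousandfold while growing normally uninduced. Recheck whenever the strain or locus changes.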